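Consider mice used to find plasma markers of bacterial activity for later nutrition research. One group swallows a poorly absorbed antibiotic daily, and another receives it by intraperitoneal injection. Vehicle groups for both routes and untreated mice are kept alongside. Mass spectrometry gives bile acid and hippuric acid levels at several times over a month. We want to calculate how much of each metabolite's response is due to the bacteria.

Treat effects on concentration as multiplicative, so that they add on the scale y = log10(value / concurrent untreated median). Fitting treatment and day as fixed effects, with mouse random, gives each route's contrast D against its vehicle.

Each contrast contains a microbial part M and a systemic part S. Hence:

D(oral) − D(injected) = M(oral) − M(injected) + S(oral) − S(injected).

Even if the systemic terms cancel, recovering M(oral) requires M(injected) = 0. Neither poor absorption nor renal clearance guarantees this, since a small fraction reaching the intestine may suffice. If M(injected) were half of M(oral), subtraction would lose half the answer.

We must therefore test that term. Bacteria make secondary bile acids, so repeated falls in several suggest it is nonzero. Intraperitoneal vancomycin can cause such falls in rats, even without the more selective rise in taurine-conjugated primary bile acids. Hippuric acid cannot isolate M, because glycine conjugation and kidney function contribute to S.

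Cluster the responsive metabolites' contrast t-values by Ward's method, and abandon subtraction if injection resembles oral dosing and those falls recur. Intestinal delivery is inferred and mice may differ, so measure fecal drug and community composition under both routes.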